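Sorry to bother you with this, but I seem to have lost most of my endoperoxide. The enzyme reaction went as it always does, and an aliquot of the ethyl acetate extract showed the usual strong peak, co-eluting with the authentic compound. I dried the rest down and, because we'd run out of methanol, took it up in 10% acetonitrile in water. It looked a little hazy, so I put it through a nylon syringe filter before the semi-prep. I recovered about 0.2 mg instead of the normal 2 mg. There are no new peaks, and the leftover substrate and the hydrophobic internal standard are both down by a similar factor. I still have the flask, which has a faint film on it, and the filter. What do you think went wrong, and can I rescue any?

Most of it probably never dissolved. The haze, the film and the similar loss of all three compounds point to poor solubility in 10% acetonitrile, so your product should be in the flask or on the filter. Nylon may also have adsorbed some of what did dissolve. Degradation is unlikely, since the internal standard fell too.

I'd try the rescue today:

- Rinse the flask with two 1 mL portions of neat acetonitrile, swirling well and sonicating briefly. Follow with ethyl acetate if any film remains.
- Push 2 to 3 mL of acetonitrile slowly through the filter, then air to expel the last drops. Rinse the syringe too, if you have it.
- Run a diluted aliquot of each wash separately to see where the material went, then pool the good ones and concentrate at or below 30 °C.

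If recovery is still low, soak the membrane in ethyl acetate for 15 minutes and extract any leftover hazy sample. There's a good chance you'll get much of it back.

For the semi-prep, dissolve in a little neat acetonitrile or DMSO first, and add water only while it stays clear. Keep injections to about 50 to 100 µL on a 10 mm column to preserve peak shape. Spin out particles instead of filtering, and keep the pellet until you've checked the yield.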